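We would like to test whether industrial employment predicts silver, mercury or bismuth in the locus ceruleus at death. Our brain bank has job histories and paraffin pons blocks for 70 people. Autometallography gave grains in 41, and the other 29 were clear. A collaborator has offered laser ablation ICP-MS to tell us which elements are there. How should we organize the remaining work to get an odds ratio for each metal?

The usual approach is to ablate the 41 stained cases and enter the rest as zeros, but a clear stain does not predict an empty map. Despite its sensitivity, autometallography requires reactive inorganic deposits, and ablation has no such requirement. Something like half of your 29, possibly more, could carry a metal, with silver the likeliest. Those false zeros could distort your odds ratios.

I suggest the following plan.

1. Put all 70 through both techniques on consecutive sections. If time is short, choose a subset without regard to staining.
2. Verify that each staining batch has a known positive and a counterstain-only slide for recognizing neuromelanin. Note what percentage of neurons reach ten grains.
3. Have your collaborator scan undeveloped 7 µm sections at a 50 µm spot size for silver-107, mercury-201 and bismuth-209, adding phosphorus to show cellularity. Outline the nucleus from the stained section, keeping to the same side.
4. Hide the stains and job histories from whoever scores the maps. Base cutoffs on blanks and surrounding tissue, demand an anatomical distribution, and discount cut edges. Resolve uncertain silver using silver-109 and processing blanks.
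5. Publish the full two-by-two table of stain against map. Include the proportion of stain negatives that mapped positive and its binomial interval. My forecast has a narrow basis and may not hold for industrial workers, so this is your check.
6. Calculate each odds ratio from the maps, defining the outcome as that element detected by ablation. Map-only cases count, since they probably hold unstainable forms. Stain-only cases probably hold traces of unidentified metal, so rerun the analysis counting them each way. Describe double negatives as undetected.
7. Before describing grains in double positives as silver, repeat the stain on a neighboring section pretreated with potassium cyanide, following local safety rules. Disappearance favors silver, and persistence favors mercury or bismuth.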